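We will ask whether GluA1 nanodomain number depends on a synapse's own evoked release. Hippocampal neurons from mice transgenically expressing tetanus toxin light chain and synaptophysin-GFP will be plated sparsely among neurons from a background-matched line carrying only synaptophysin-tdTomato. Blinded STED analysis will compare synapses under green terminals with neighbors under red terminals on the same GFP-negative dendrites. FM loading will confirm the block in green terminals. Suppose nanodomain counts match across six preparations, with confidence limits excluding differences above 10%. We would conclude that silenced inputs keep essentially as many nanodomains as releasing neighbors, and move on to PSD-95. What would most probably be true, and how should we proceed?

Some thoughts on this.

A match could be misleading if the two sets of terminals did not really differ in release, so I start there. Tetanus light chain cleaves synaptobrevin and strongly blocks evoked fusion, and FM loading will check that, with red terminals in the same fields showing normal uptake. Without the heavy chain, the toxin should stay in the cells expressing it. Because those cells are sparse, the surrounding network should retain the spontaneous firing usual in mature hippocampal cultures.

Toxin in the receiving neuron could disturb receptor delivery, but sparse plating and GFP-negative dendrites make that unlikely. Comparing neighbors on one dendrite also controls for cell-wide scaling. Both inputs carry a tagged synaptophysin on a matched background, so each is positively identified and neither tagging nor strain is an obvious confound.

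Could residual miniature release or spillover maintain the silenced synapses? Possibly, but the question concerns a synapse's own evoked release, so either would be an explanation of the result and would leave the conclusion intact. STED may merge very close domains, which makes this a count of resolvable ones, but it can distinguish synapses with one from those with several. Blinding and limits within 10% across six preparations make the match informative.

I also wonder whether silenced inputs might hold less GluA1 overall. They might, since domains can lose receptors without disappearing, but the claim is about number at existing synapses and does not require equal content or strength.

Given that result, I think it very probable that silenced inputs do keep essentially as many GluA1 nanodomains as their releasing neighbors in these cultures. I would accept the conclusion as worded and move on to PSD-95.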